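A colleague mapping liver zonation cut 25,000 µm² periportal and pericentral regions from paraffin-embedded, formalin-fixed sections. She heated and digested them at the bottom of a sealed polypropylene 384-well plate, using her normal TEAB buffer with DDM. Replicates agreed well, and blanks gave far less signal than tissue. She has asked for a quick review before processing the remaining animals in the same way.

Her preparation is appropriate, and she should continue. The detergent would deserve a challenge if these pieces were being processed in droplets hanging beneath a Teflon chip. In that format, identifications tend to peak with no DDM and drop as more is added, making about 13 µL of 25 mM TEAB alone the sensible default. The likely reason is that a small patch of Teflon captures little protein to begin with.

Her digests, however, lie in ordinary plastic wells. Those walls can take up a substantial share of a tiny sample, and DDM helps prevent that loss. She can finish the work as follows.

1. She should keep section thickness and cut area constant, and distribute both zones and all animals across the plate.
2. She should spin the pieces down, inspect the wells and add her normal buffer with its DDM.
3. She should seal, heat, cool and digest as before, watching the edge wells for evaporation.
4. She should acidify, desalt on C18 and inject in random order, carrying reagent and empty-membrane blanks throughout.
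5. She should match the search's cysteine setting to her actual chemistry, then review protein counts, replicate variation and missed cleavages.
6. She should compare zones within each animal, correct for multiple testing and confirm that glutamine synthetase is enriched pericentrally.

Experience with DDM varies among laboratories, so no dose is guaranteed to suit every setup. She can check hers by preparing at least five matched regions at that dose and five without detergent, with each set searched independently. That check would become especially important if she moved to a chip, but nothing here calls for repeating her completed samples.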